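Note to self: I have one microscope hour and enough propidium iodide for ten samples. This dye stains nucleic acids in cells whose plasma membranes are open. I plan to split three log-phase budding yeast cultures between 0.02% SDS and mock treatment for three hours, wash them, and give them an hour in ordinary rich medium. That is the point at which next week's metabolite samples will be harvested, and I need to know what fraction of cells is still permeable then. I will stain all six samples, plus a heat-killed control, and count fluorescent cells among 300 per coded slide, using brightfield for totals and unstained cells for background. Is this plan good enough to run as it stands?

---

The first thing to settle is whether the dye measures what you need. Yeast can take up propidium iodide after stress and later reseal, so staining would be a doubtful measure of death. But you are asking about permeability, and you stain at the same point at which you will harvest. A cell that reseals during the recovery hour ought to count as negative, and one that remains open ought to count as positive, whatever its eventual fate.

Could leftover SDS open cells during staining? It starts at only 0.02%, and a wash followed by an hour in rich medium should leave very little. Next week's cells will also have been through the same handling, so I see no reason to change this.

The denominator could shift, because intact cells may divide during recovery while badly damaged ones disintegrate or are lost in the wash. That would matter if you wanted the fraction originally injured. You want the fraction among cells present at harvest, which is what the brightfield total gives you. Open cells might also lose some RNA and stain more weakly, but they should generally retain enough nucleic acid over these few hours to be seen. The heat-killed sample shows that the stain works, the unstained cells set the background, and the mocks reveal damage from handling.

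That leaves precision and resources. Counting 300 cells gives a 95% margin of about six percentage points at worst, and about two and a half if only 5% are positive. Three paired cultures will show how much the result varies between cultures, which is adequate for interpreting a metabolite harvest. You need dye for seven samples and have enough for ten. Eight slides in an hour allows about seven minutes each, which is brisk but workable, particularly as the controls need only a short look. Coding the slides already protects the borderline calls from bias.

None of these objections holds up against your actual question, and I am confident the plan is good enough. Run it as it stands.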